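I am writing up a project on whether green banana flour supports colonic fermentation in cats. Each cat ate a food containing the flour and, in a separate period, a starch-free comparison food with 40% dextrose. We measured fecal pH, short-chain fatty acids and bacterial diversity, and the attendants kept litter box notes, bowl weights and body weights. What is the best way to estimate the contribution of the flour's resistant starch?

Whether you can estimate it depends on those litter box notes. In dogs, food with roughly this much dextrose can trigger diarrhea, probably because sugar holds water in the bowel. Feces then become less acidic, poorer in fatty acids and microbially different, so the other food looks prebiotic by comparison. The canine evidence is mixed and may not transfer to cats, so test it against your records.

First, lay out stool consistency, fecal dry matter, food eaten and weight change for each diet. Next, divide wet fatty acid values by the dry matter fraction, remembering that this corrects only dilution. Do not treat greater diversity as reassurance, since it can accompany diarrhea.

If stools were normal on both foods, proceed with a paired analysis. If the dextrose food caused diarrhea, report that as the likely cause of the differences. With just two diets, you must then conclude that the resistant starch effect cannot be determined. A repeat should use several assayed levels and a pregelatinized starch control, piloted for tolerance.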